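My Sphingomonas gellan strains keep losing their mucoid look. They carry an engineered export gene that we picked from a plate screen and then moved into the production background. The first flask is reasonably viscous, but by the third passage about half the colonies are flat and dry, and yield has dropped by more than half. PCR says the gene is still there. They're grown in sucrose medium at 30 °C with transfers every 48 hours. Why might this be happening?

Most likely, non-producing mutants are taking over. Gellan is costly to make, and your export gene may add envelope stress, so cells that shut down synthesis win during long passages. PCR would miss a point mutation in the gene or a disrupted gel cluster.

Restreak some dry colonies, and passage the parent or empty-vector strain alongside yours. If they stay dry and only your strain declines, the construct is the burden, so try a weaker promoter or a single chromosomal copy. If it's on a plasmid, PCR individual dry colonies, since mixed cultures hide loss. If mucoidy returns, check medium pH and aeration.

Meanwhile, freeze plenty of vials from one mucoid colony, start each run fresh, and use just one or two seed stages of 16 to 24 hours.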